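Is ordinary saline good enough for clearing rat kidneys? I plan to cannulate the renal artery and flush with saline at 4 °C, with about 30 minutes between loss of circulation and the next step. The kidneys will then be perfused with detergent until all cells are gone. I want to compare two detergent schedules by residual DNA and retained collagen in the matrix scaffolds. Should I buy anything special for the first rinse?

Saline is fine for this job.

The choice of flush becomes a concern when a rat kidney must regain its circulation and work again. After 30 minutes of ischemia, a cold saline flush causes worse and longer-lasting injury than clamping alone, although the accompanying vessel surgery may contribute. For those experiments, the default is histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C. Results differ between labs, so anyone doing that work should check it against unflushed kidneys given the same surgery.

Your next step removes the cells on purpose. Neither their survival nor the recovery of kidney function can affect your DNA and collagen comparison, so you have no need for a preservation solution or an unflushed surgical control. The rinse only has to get the blood out.

Flush gently until the kidney is evenly pale and the outflow runs clear. Keep pressure and handling time the same for both detergent schedules, so that the scaffolds start out alike. Use your cold saline and proceed with the decellularization as planned.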